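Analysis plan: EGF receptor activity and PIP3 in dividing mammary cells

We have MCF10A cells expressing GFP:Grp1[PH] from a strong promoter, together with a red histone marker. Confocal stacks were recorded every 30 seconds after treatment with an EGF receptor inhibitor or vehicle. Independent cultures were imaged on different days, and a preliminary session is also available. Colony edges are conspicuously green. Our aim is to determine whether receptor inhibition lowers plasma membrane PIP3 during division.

The primary outcome will be the membrane-to-cytoplasm ratio of individual cells, followed through mitosis. Edge-to-center colony brightness will not be used, because an abundant sensor can keep its regional pattern after the upstream signal is removed. In fly embryos lacking Torso, this probe can even spread at the poles. Binding to other lipids is one untested explanation. Similar behavior here could make an effective inhibitor look inactive.

**Timing.** Each movie will be aligned on its last metaphase frame. A decrease may be detectable only at certain stages, particularly when controls have little signal to lose, so pooling stages could conceal it. We will choose one test time from the preliminary session and exclude that session from the final comparison.

**Masks.** Cells and their nuclei or chromosomes will be segmented in three dimensions. The eroded cell, minus the nuclear or chromosome mask, will define cytoplasm. The dilated cell minus the eroded cell will define membrane, with radii set to cover the visible rim. Membrane pixels must exceed 105% of the mean cytoplasm around the nucleus or chromosomes.

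**Comparison.** Using raw intensities, we will divide mean membrane by mean cytoplasm for every cell and frame. Cells will be averaged within each independent culture. We will display the complete curves and compare cultures at the chosen time with a Mann–Whitney test.

**Controls.** PTEN-depleted cells will provide a high-PIP3 reference. A general membrane marker will pass through the same analysis, since a matching change would implicate rounding or folding. We will also repeat the calculation with other thresholds, because selecting bright pixels raises weak ratios and can shrink differences.

**Interpretation.** This approach rests on limited evidence from one sensor in flies, so we will recheck pattern and timing in weakly expressing cells. Ratios will be reported as relative values that may include nonspecific binding.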